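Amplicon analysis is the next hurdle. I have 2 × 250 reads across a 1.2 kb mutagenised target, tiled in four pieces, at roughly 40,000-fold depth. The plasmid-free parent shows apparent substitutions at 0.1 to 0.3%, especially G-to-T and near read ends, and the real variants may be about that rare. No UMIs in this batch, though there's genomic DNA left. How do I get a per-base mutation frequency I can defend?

Use the parent to model error at each position, and report the excess over it with a detection limit. This batch can probably support an average mutation frequency and the stronger hotspots, but individual variants near 0.1% will probably need a UMI rerun. At 40,000-fold depth, 0.1% is 40 reads, so systematic error limits you more than depth.

For the existing data, I would do the following.

- Trim adapters and primers, merge pairs, and count only bases where both mates agree at Q30 or above. With tiles of 300 bp or more, the overlap is at most 200 bp, so analyse the single-read flanks separately and mask poor ends.
- Count each pair once, raise the pileup depth cap, and skip duplicate removal, which discards valid amplicon reads.
- Separate the substitution classes. G-to-T suggests oxidative damage or instrument error. Damage copied during PCR appears in both mates, so report results with and without G-to-T and C-to-A.
- Compare each substitution with the parent using a beta-binomial model, such as deepSNV, at 5% false discovery rate. With only one parent library, the variance is poorly known, so treat calls as provisional.
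- For the average, subtract the parent rate from the sample rate across the same retained positions, keeping negative differences, since zeroing them biases it upwards. Take confidence intervals from independent cultures.

I would spend the remaining DNA on UMI libraries, including three parent replicates. Tag about 50,000 to 100,000 molecules per tile, use a high-fidelity polymerase, and sequence about ten reads per molecule, requiring at least three for a consensus. Shorten tiles for full overlap if you can. Fpg treatment beforehand reduces oxidative artefacts, and duplex sequencing is the fallback if you need to go well below 0.01%.

Include a known variant mixed into parent DNA at 0.03, 0.1 and 0.3%, because recovering it is your best evidence for the detection limit. Call the result a frequency, as clonal expansion prevents reading it directly as a mutation rate.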